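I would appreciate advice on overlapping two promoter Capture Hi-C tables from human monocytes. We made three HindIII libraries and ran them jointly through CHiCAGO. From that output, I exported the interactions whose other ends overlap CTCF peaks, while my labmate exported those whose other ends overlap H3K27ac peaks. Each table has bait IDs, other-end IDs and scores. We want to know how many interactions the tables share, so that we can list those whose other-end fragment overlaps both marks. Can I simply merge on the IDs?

You can, and an exact merge is the right analysis.

Caution is needed when replicates have been called separately. Each library then supplies its own sparse sample of ligation products, and the same loop often lands on different fragments. Exact agreement can be below 10% with ChiCMaxima or around 50% with GOTHiC, without the higher figure implying better loops. In that setting you would choose a tolerance from nearest-call distances, often 20 kb. Its value varies between labs, so you would check it against your own bait profiles.

Your tables, however, are subsets of one joint call set. Every interaction received its coordinates before either of you filtered it, so it cannot have moved between exports. Proceed as follows.

1. Check that every row in each export appears in the parent output with the same IDs and score.
2. Confirm that you both applied the same score threshold, and remove trans and bait-to-bait contacts from both exports and the parent list.
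3. Reduce each table to unique pairs of bait and other-end IDs. A fragment overlapping several peaks may have been written out more than once.
4. Make an inner join on those two IDs.
5. Count interactions with both marks, CTCF only, H3K27ac only and neither. State the denominator for any percentage.
6. Verify the result by applying both peak filters directly to the parent list. You should recover precisely the joined rows.

Allowing nearby matches would introduce errors here. It could pair a CTCF fragment with a separate H3K27ac fragment and label the result as carrying both marks.

Describe the overlap as shared annotation, since it does not measure agreement among your libraries. A HindIII fragment usually spans several kilobases, so inspect the peak coordinates before suggesting that the two marks occupy the same element.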